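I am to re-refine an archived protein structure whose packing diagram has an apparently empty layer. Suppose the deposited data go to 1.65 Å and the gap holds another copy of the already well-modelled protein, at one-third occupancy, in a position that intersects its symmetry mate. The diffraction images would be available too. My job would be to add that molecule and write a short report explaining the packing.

Fitting it directly would mean untangling two faint, superimposed chains. Once I have excluded twinning, wrong symmetry and superlattice spots, I will use a temporary tripled cell instead.

My route will be to triple a clash-free axis, say a, with three translated copies of the known chain and one newcomer, all fully occupied. I will reindex to (3h, k, l) and extend the free flags to all reflections without changing the archived ones. REFMAC5 then fills the absent two-thirds from my model, which separates the chains. I must validate geometry and rotamers hard, and remember that difference peaks keep the old repeat.

In the report I can safely write that the layer is probably sparsely and randomly occupied, and that the supercell was a building aid. Calling random disorder established would go too far. Presenting the separated density as independent confirmation would be wrong, because it adds no experimental information.

I will collapse the model, set the newcomer and its solvent to 0.33, refine against the archived data, and report R-free and maps from that cell.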